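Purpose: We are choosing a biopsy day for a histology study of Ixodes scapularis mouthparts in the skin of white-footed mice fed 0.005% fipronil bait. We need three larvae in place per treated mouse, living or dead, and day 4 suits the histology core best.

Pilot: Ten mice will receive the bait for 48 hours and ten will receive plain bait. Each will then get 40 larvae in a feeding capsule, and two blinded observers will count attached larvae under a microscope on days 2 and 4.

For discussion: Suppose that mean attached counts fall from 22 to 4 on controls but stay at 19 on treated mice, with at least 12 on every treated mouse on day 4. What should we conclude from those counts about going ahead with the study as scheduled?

The fall from 22 to 4 on controls is what we would expect from healthy larvae, which usually engorge and drop off around days 3 and 4. The steady count on treated mice could look like bait failure, but fipronil disrupts the nervous system, and a larva that is paralysed or killed before finishing its meal may never withdraw its mouthparts. Its barbed hypostome can hold it in the skin. Treatment could therefore leave more larvae attached on day 4 even while killing all of them.

Attachment counts cannot tell us whether those larvae are dead or merely stalled. That would matter in an efficacy study, but we have said that either will do. Likewise, the low control count would matter if we needed three larvae on each control, whereas our requirement applies to treated mice.

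A mean of 19 could hide a few mice with almost none, but the minimum of 12 rules that out in this pilot. Every treated mouse has four times what we need. Loose carcasses trapped in the capsule might occasionally be mistaken for attached larvae, yet two blinded observers using a microscope would have to be wrong about more than three quarters of them on our worst mouse to leave us short. That seems very unlikely, and the same margin gives us room for some larvae to dislodge at biopsy.

The capsule also protects larvae from grooming, which may be part of why dead or paralysed ones stay put. We would not assume the same retention on a freely infested mouse, but that protection works in our favour here, and confinement keeps the attachment sites close together for sampling. Since we counted on day 4 itself, we are not extrapolating across time either.

We can be quite confident that these counts show enough larvae in place on treated mice, even though our explanation for their staying is an inference. We should go ahead with day 4 biopsies, using the bait and capsule procedure as piloted.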